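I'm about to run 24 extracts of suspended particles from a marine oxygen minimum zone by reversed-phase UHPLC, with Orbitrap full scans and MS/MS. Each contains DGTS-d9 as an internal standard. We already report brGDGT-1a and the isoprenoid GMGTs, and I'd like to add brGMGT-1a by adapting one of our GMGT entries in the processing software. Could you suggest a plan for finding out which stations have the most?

Your software builds each result from the signal inside a mass window and a time window, so a copied entry brings an elution order with it. Isoprenoid GMGTs run a few minutes ahead of their unbridged equivalents. On one reversed-phase method, however, brGMGT-1a follows brGDGT-1a as a double peak, roughly 0.4 and 0.7 minutes later. Changing that time window matters most.

First find brGDGT-1a at m/z 1022.010, with a tolerance near 3 ppm. Then extract m/z 1019.994 and inspect the minute after that anchor, followed by the rest of the run.

Compare every candidate's MS/MS spectrum with published spectra, because brGDGT-1b has exactly the same formula. Keep the brGMGT-1a matches, even if your offsets differ, and drop the brGDGT-1b matches. If nothing matches clearly, inject an extract known to contain brGMGT-1a before reporting an absence.

Integrate both parts of the double peak where both qualify, and divide by the DGTS-d9 area. Rank your stations on that normalised signal, allowing for the volume of water filtered.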